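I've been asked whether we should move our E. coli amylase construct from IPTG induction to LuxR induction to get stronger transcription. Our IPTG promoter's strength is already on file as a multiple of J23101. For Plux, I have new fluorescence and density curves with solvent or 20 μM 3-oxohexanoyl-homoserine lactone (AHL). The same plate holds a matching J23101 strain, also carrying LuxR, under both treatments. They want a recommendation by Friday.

My denominator could decide the winner. LuxR plus AHL can repress J23101 without slowing growth, so using the identically treated reference might flatter Plux severalfold. I'll calculate S = (dF/dt)/OD from background-subtracted fluorescence and density, average over exponential growth, and divide induced Plux by solvent-only J23101. That number goes up against the IPTG promoter.

The treated reference is just my diagnostic, with fractional repression equal to 1 − S(AHL)/S(solvent). Evidence for this effect is sparse, so I'll check that any drop requires LuxR and leaves PlacIQ alone.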